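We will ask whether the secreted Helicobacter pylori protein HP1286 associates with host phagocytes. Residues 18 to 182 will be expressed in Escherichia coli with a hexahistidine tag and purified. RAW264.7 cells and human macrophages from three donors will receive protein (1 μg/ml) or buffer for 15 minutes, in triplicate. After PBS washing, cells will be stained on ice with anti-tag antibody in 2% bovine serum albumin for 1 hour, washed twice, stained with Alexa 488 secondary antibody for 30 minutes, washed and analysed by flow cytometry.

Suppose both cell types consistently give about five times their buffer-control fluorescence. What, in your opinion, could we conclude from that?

Let's follow a macrophage through the experiment. For 15 minutes it meets a roughly 20 kDa protein at about 50 nM. If it is warm, it may bind some and swallow some. We then wash it and keep it on ice, where endocytosis essentially stops. Over the next two hours or so, weakly bound protein drifts away, and antibodies see only what remains outside intact cells. Both uptake and dissociation lower our signal, so neither would explain a positive result.

Could the cell be holding the tag instead of HP1286? Six histidines are mostly uncharged at neutral pH, and their strong binding normally requires a suitably presented metal. We would need the tag to attach at nanomolar concentration, survive repeated washing and albumin, and remain accessible to the anti-tag antibody, on both mouse and human cells. That is unlikely to produce a fivefold signal. An unrelated protein with the same tag would be a useful confirmation, but we would expect it to sit near background.

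The cell also has Fc receptors that can capture our antibodies, and it may sense endotoxin carried over from E. coli. However, buffer-treated cells meet the same antibodies, so ordinary Fc binding is already in our baseline. Activation would have to raise that background about fivefold within 15 minutes. Some surface proteins move that quickly, but large increases in Fc receptors generally take hours, and the ice halts further change. Endotoxin would matter much more if we were measuring cytokines.

We could therefore reasonably conclude that recombinant HP1286 associates with the surface of both RAW264.7 cells and human macrophages, stably enough to survive washing. The fivefold figure is relative to background and gives us no affinity, and a specific receptor or a preference for phagocytes would be separate questions.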